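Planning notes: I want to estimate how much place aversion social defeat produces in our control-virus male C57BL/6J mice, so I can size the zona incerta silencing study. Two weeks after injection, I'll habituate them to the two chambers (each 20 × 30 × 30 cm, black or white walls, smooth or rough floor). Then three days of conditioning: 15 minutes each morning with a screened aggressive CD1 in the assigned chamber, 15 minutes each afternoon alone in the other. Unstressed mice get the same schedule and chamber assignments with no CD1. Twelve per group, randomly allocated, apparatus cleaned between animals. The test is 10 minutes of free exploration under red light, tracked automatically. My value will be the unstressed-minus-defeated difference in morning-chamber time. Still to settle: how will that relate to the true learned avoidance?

Let's ask what place conditioning relies on. It was worked out largely with rodents given drugs or shocks, and assumes that the treatment becomes linked to distinguishable cues, that the stimulus is absent at testing, and that the animal moves enough to choose. Our stimulus is another mouse, so we need to check that those properties carry over.

First, the chambers may not be equally attractive. Our mice could well favour black walls or one floor. But both groups have the same assignments and exposure, so that preference appears in both means and subtracts out. To mislead us, it would have to be strong enough to leave little room for avoidance, or be substantially changed by defeat. Red light weakens the brightness contrast that anxious mice might respond to, while texture remains a usable cue, so I'd expect a small effect. Balancing which chamber is paired within each group covers what remains.

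Second, a CD1 leaves odour, which a drug injection doesn't. Avoiding that odour could resemble place memory, but we clean between animals and test without the aggressor, so little should remain.

Third, defeated mice might freeze instead of choosing. That would need to consume much of the ten minutes. After three sessions, with a familiar safe chamber available, withdrawal to that chamber is more likely, and our tracking will show crossings and immobility.

So we can expect a positive difference that is a fair estimate of learned avoidance under this protocol, with no correction needed for innate preference. If unstressed mice spent, say, 300 seconds there and defeated mice 200, our effect would be 100 seconds. We can size the silencing study from that difference and its spread, allowing for the imprecision of twelve per group and for silencing removing only part of the effect.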